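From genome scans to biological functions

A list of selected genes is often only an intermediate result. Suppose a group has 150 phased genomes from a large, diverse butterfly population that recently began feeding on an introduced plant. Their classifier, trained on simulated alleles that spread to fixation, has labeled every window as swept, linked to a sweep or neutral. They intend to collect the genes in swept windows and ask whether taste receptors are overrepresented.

Before compiling the genes, retrain with four extra classes: partial hard sweeps, partial soft sweeps and a linked class for each, drawing final frequencies from 0.20 to 0.99. Then include partial-sweep windows in the enrichment test.

A fixation-trained classifier labels most unfinished hard sweeps linked and very few soft, however well centered they are. Receptors still responding to the new plant would therefore tend to drop out, hiding real enrichment. The extra classes restore most such targets while barely affecting other calls. Evidence across laboratories is mixed, so verify this by running both classifiers on held-out simulations.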